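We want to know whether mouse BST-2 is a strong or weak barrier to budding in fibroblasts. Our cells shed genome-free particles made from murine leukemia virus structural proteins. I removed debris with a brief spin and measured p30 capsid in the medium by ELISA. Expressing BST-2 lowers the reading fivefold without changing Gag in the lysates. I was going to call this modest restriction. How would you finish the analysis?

Find out how much of that p30 is in particles before calling the effect modest. Your ELISA also detects free capsid, which tethering need not reduce and which may make up most of the BST-2 sample. Fivefold in medium is probably a minimum and could conceal twentyfold or more in particles. The evidence comes from HIV-1 and is mixed across laboratories, so your mouse system needs its own check.

1. Reserve some of each cleared medium, and centrifuge equal volumes of the rest for three hours at 23,000 g.
2. Measure p30 in the reserved input, the pellet and the liquid above it. Multiply concentrations by volumes and confirm that the fractions account for the input, since pellet loss can exaggerate restriction.
3. Calculate pellet divided by input for each condition. If these fractions are similar, your fivefold figure stands.
4. Otherwise, report the control pellet divided by the BST-2 pellet, each normalized to cellular Gag.
5. Confirm by blotting serial dilutions of the control pellet beside the restricted pellet. Look for differences in uncleaved Gag, which many ELISAs detect poorly.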